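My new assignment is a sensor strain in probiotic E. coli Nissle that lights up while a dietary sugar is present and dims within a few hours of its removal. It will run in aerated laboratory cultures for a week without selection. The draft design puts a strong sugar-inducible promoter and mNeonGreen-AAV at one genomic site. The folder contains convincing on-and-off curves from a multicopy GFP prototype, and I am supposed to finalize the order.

What stands out is that the prototype had many copies and the sensor will have one. Those curves cannot justify the AAV degradation tag. With a much smaller protein supply, AAV could keep the sensor dark even in sugar, probably by clearing molecules before they become fluorescent. Replacing GFP with mNeonGreen adds risk, because tags hit it particularly hard.

I will order ASV instead, plus an untagged counterpart for the same site. Giving up a bit under half the brightness for a roughly hour-long half-life would meet our needs.

Those expectations come from limited Salmonella work and have not held uniformly elsewhere, so Nissle needs its own test. After confirming intact ClpXP and drug sensitivity, I will compare both induced strains with the nonfluorescent parent, add chloramphenicol and spectinomycin, and take readings ten minutes apart for three hours. I will remove background, divide by optical density, and locate the halving of the tagged-to-untagged ratio. I will cover each growth phase the sensor will encounter, then wash out the sugar to confirm that it dims.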